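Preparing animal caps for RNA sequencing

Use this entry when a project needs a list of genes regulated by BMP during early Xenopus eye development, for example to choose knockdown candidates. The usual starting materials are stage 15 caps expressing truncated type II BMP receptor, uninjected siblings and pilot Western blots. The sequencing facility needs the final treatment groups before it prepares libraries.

1. Set the highest permissible RNA dose by phospho-Smad2. The receptor can inhibit Activin/Nodal while considerable BMP activity remains, so dosing for maximal neural induction can put Smad2 targets on your BMP list. Losing both signals also encourages retinal fate.

2. Blot a twofold series from 500 down to about 30 pg per cell, plus uninjected caps. Probe phospho-Smad2, phospho-Smad1/5/8 and both totals. Use 20–75 µg of protein with phosphatase inhibitors, because phospho-Smad2 is weak.

3. Calculate remaining activity as (treated phospho-Smad/loading) ÷ (control phospho-Smad/loading). With totals constant, keep the most effective dose that leaves Smad2 in the control range. Should every dose fail, replace the reagent or label the list as dual inhibition.

4. Sequence control, receptor, 100 µM SB431542 and combined groups to expose Smad2-responsive genes.

5. Verify candidates in fresh clutches. Laboratories have had mixed outcomes, and the fate evidence rests mostly on grafts.

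6. Before applying this to retina production elsewhere, run cultures with and without Activin/Nodal inhibition. Ongoing dual blockade can reduce eye-field expression in adherent human embryonic stem cells.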